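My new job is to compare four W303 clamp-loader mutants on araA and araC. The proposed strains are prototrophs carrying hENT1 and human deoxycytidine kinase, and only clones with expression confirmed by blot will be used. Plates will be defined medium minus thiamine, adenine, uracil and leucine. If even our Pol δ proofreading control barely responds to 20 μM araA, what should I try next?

A silent construct would be the obvious suspect, but the blots will have excluded it. What strikes me is that the layout is borrowed from thymidine-analogue labelling. A borrowed design removes the obstacles faced by the original compound, and can be perfectly expressed while leaving a new compound stuck elsewhere.

Here araA would be relying on deoxycytidine kinase (DCK), for which it is a relatively poor substrate. I might dismiss the drug as useless in yeast, and miss differences among the mutants, when little of it had been activated.

On these plates the main barrier for both drugs is adding the first phosphate, and entry needs no help. My next construct should therefore pair human adenosine kinase with DCK, which is enough for both drugs in W303. I will integrate them at LEU2, keep thiamine out, and check both proteins in every strain. Then I will retitrate from 10–20 μM, since doses may shift without hENT1, and read threefold spot dilutions for five days, seeking inhibition of the control with the parent spared.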